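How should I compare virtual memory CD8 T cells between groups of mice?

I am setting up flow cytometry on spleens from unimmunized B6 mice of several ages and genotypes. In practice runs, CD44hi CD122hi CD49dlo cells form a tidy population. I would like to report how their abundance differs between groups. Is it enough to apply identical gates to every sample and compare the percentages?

You need one more marker, because that tidy population contains two cell types. Alongside Ly49− virtual memory cells sit Ly49+ CD8 Tregs. The Tregs crest in middle age and seem to manage without T-bet, whereas virtual memory cells need T-bet and continue rising into old age. Identical gates therefore capture different mixtures, which can exaggerate a midlife increase or conceal a knockout defect.

Put the Ly49 antibody 14B11 in its own channel. Draw your existing gate on live CD3+ CD8β+ singlets, then separate Ly49− from Ly49+ events, placing the boundary with the help of naive CD8 cells and Ly49+ NK cells. Adding Ly49A and Ly49G2 makes the exclusion stricter.

Multiply each mouse's original percentage by its own Ly49− proportion, never by a shared correction factor. Report both subsets as percentages and as numbers per spleen.

The support for this comes from C57BL/6 spleens, and other labs report mixed results. Test it in your mice by staining a fixed aliquot for Helios, which should be strongly enriched on the Ly49+ side.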